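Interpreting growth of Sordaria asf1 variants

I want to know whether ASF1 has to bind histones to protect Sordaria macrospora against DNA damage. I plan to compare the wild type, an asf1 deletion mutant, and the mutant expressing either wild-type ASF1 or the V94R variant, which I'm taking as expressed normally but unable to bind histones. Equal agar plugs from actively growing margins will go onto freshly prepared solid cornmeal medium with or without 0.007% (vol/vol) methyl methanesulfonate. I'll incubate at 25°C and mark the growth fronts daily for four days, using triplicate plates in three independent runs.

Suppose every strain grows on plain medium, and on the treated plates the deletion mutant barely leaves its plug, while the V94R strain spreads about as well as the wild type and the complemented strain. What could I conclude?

Methyl methanesulfonate hydrolyses in aqueous medium, so exposure will decline over four days, and a sensitive strain could in principle grow once enough had disappeared. To explain this result, however, the loss would have to release V94R while leaving the deletion mutant arrested on the same medium. The deletion mutant's failure to spread shows that the freshly prepared plates delivered a discriminating dose. Daily marks would also expose an initial stall followed by late recovery. Decay is therefore an unlikely explanation for V94R keeping pace with the wild type.

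A second consideration is that the deletion mutant may grow more slowly even without damage. That would matter only if its baseline defect were severe enough to account for the near absence of growth. Since it grows on plain medium, expressing each strain's treated extension rate relative to its untreated rate should settle this readily. Restoration by wild-type ASF1 ties the sensitivity to the deleted gene.

Taking V94R as normally expressed and unable to bind histones, the result supports the conclusion that ASF1 is needed for normal resistance to MMS, but its histone binding is dispensable for that protection under these conditions. The conclusion applies to vegetative growth at 0.007% MMS. It does not identify the alternative mechanism or exclude a contribution from histone binding at higher doses or with other kinds of DNA damage.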